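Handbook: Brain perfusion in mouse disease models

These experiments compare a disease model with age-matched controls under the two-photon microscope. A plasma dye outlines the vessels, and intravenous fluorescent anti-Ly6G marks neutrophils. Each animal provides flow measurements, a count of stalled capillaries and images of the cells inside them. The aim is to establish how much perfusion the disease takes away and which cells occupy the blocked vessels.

The usual approach is to label every mouse first and trust equal dosing to cancel any side effect, but this fails when the groups respond differently. Even a non-depleting 0.1 mg/kg of anti-Ly6G can increase flow in amyloid mice, probably by loosening adherent neutrophils. Wild-types have few stalls to lose, so the gap narrows.

1. Measure resting flow before any antibody, or in a cohort that never receives it. Report this comparison, because it describes the untreated disease.
2. Score baseline stalls as stationary shadows in the dyed plasma, since this requires no neutrophil label.
3. Give anti-Ly6G last and use it to identify cells. Later stall counts and durations may run low.
4. Track the same regions through the normal imaging period in both genotypes, alongside vehicle or isotype controls. These separate antibody effects from drift.
5. Test the genotype-by-treatment interaction. Low-dose evidence is limited and findings vary between laboratories, so your model needs its own check.
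6. Describe uncalibrated, post-injection results as the deficit after anti-Ly6G, because they probably understate the untreated deficit.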